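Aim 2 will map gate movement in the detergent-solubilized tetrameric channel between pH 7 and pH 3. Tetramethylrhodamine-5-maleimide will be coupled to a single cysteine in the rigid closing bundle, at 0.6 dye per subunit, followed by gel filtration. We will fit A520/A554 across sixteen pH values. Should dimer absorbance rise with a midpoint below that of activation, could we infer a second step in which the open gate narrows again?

Reviewer's comment: Unreacted dye commonly distorts such spectra, but the gel filtration should remove it. My reservation concerns equating more pairing with less distance when the paired groups are bound so tightly to their scaffold. Association of that kind has an angular requirement. A stiff scaffold can frustrate it at very close range, and a softer one can permit it farther out. Nor must such a signal change in step with the spacing.

In one channel of this kind, opening itself can increase rhodamine stacking, probably because the slackened bundle allows face-to-face alignment. The spectral midpoint can also lie roughly half a pH unit below the functional one. The evidence is limited to one dye at one position, but both observations offered for a second step could thus accompany ordinary opening. The proposal risks announcing a state that doesn't exist.

Please present the dimer band as an empirical state marker, governed by the dyes' freedom as well as their nearness, and test narrowing by homo-FRET anisotropy. Run the full titration at both 0.6 and 0.05–0.1 dye per subunit. The extra depolarization with heavy labelling reports proximity, provided that the sparse control remains nearly constant and mean lifetime varies with neither labelling nor pH. Fit anisotropy and absorbance to separate sigmoids, compare each with activation, and give anisotropy priority. A single rise would support simple opening. To argue for renewed narrowing, you would need anisotropy to turn downward again at the acidic end.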